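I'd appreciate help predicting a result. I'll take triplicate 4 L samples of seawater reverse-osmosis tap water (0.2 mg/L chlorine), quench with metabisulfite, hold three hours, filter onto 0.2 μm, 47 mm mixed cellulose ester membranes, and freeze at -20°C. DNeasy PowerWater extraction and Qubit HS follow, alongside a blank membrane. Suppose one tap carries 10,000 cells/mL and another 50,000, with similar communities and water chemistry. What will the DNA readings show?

I'll start with how much DNA is available. Four litres hold 40 million cells at the lower tap and 200 million at the higher. At roughly 2 fg per cell, that gives 80 and 400 ng. If filtration and extraction recover roughly 20 to 50%, a 100 µL eluate would contain about 0.16 to 0.4 ng/µL and 0.8 to 2 ng/µL.

Could the lower sample fall beneath the assay's floor and distort the comparison? Qubit HS needs about 0.1 to 0.2 ng per tube. A 1 µL aliquot would be marginal, but 10 µL supplies roughly 1.6 to 4 ng, so recovery would have to be about ten times worse than my estimate to lose the signal. At the other end, a few hundred nanograms is far below the column's microgram capacity, and this many cells should not clog the membrane.

I also wonder whether anything changes during the hold. Chlorine at 0.2 mg/L is only about 3 µM, which an ordinary metabisulfite dose removes promptly. Growth could then resume, but chlorine-stressed cells in nutrient-poor water are unlikely to double within three hours. Earlier chlorine damage and DNA retained by the membrane may lower yields, but with similar communities and chemistry those losses should be broadly proportional. A fixed loss would have to reach tens of nanograms to skew the ratio much.

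I expect both taps to give measurable DNA, with the 50,000 cells/mL tap reading about five times higher. My rough figures are 0.3 versus 1.5 ng/µL in 100 µL, with the absolute values less certain than the ratio, and the blank membrane should read below range. I would use 10 µL of eluate per Qubit tube.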